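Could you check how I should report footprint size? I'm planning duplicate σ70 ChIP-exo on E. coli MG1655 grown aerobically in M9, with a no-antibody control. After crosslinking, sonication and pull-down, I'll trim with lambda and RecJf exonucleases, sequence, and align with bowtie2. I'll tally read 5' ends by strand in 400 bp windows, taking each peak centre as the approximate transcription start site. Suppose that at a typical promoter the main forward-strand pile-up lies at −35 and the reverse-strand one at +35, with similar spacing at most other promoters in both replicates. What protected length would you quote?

Let's draw the two strands. Lambda exonuclease digests 5' to 3' until the crosslinked complex blocks it, so forward-strand 5' ends mark the left border and reverse-strand ends mark the right. From −35 to +35, we get about 70 bp.

Our zero could be wrong, because a peak centre needn't be the transcription start site. But if we move zero by 20 bp, both borders move together and their separation stays at 70. That affects the coordinate labels only, so we shouldn't identify our −35 pile-up with the −35 promoter element.

Now we ask what else the handling does. Formaldehyde fixes σ70 to core polymerase as well as to DNA, so the antibody recovers holoenzyme, and that is the obstacle the nuclease meets. An open complex covers roughly −55 to +20 around the true start, which agrees well with our width. Sonication leaves scattered ends and is unlikely to produce the same paired spacing across promoters, while the no-antibody control checks for bead background. RecJf clears single-stranded DNA and shouldn't move a protein-blocked border. Lambda can stop a few bases short of the obstruction, which limits precision without changing the overall size much.

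We would quote a protected length of about 70 bp, defined as the distance between the main opposite-strand exonuclease stops at σ70-containing promoter complexes. We would describe it as the footprint of the crosslinked holoenzyme and label the axis as distance from the peak centre.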